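A cookie containing a trace of egg can give closely agreeing antibody readings that are all too low. For unknown reasons, the assay recovers a smaller share of allergen at low concentrations. A correction taken from an egg-rich reference therefore understates the content and can clear an unsafe product.

Mice tested alone often bury about half the marbles offered, but nursing mothers with their pups bury almost none. Even halving the usual baseline predicts too much burying, and leaves a drug trial with no decrease to detect. Both estimates are adjusted, yet both remain tied to an unrepresentative reference.

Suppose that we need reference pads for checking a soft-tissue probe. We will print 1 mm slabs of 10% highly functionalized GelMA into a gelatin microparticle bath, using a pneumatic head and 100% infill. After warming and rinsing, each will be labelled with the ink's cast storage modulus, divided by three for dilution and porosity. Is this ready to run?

The casting corresponds to the egg-rich reference, and dividing by three resembles halving the mouse baseline. The labels will stay too close to the cast value, making an accurate probe appear to read low.

Such prints can be over 16 times softer than castings, probably because bath particles leave pores on melting. Full infill does not prevent this. The factor rests on one formulation, so the pads need their own calibration:

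1. For planning only, divide the cast modulus by 15–20.
2. Prepare three independent print batches, with castings from the same ink.
3. After bath removal, measure both at 37 °C, 1% strain and 0.1 rad/s.
4. Label each batch with its measured modulus.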